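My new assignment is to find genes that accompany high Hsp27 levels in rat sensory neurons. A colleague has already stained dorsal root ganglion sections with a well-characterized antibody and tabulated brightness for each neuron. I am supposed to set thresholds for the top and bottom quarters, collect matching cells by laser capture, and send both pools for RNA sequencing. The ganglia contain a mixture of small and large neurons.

Everything in my gene list will depend on who lands in each pool. These neurons belong to different types, and even a specific antibody might see Hsp27 better in some than in others. I could end up with convincing subtype markers that have nothing to do with Hsp27 abundance. Taking quartiles won't rescue me if the order itself is wrong.

So before capturing anything, I'll co-stain ganglia from several rats with an antibody from a different species against another part of the protein, using the fixation planned for capture. I need titrations, single-antibody slides and a dye swap. I'll outline neurons with a general neuronal marker, subtract background, assign quartiles from each channel and cross-tabulate them by size and subtype.

Scattered swaps near a threshold won't worry me. A whole subtype moving from bottom to top would stop the collection until I had independent evidence, perhaps mass spectrometry of sorted neurons. Averaging the channels would only bury the conflict.

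I have no evidence yet that this antibody misleads, and little is known about how often others do. I'd still rather find out before sequencing.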